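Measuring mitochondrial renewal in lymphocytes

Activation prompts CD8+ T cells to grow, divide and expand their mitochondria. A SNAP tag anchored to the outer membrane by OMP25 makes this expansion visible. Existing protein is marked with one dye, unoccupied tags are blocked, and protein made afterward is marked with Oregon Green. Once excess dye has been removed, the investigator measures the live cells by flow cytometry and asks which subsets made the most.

Taken at face value, a reading after the standard warm washout can mistake rapid turnover for weak synthesis. Nearly every cell labels, but some lose fluorescence through autophagy over roughly 30 minutes to two hours. Equal timing cannot cancel unequal loss. Estimate synthesis by washing cold and measuring immediately, subtracting tag-negative background. Follow separate aliquots at 37°C with 20 nM bafilomycin A or vehicle, and interpret dimming that the drug reduces as clearance. The evidence covers one reporter in mouse cells, so elsewhere run a time course and keep the washout if signal is stable.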